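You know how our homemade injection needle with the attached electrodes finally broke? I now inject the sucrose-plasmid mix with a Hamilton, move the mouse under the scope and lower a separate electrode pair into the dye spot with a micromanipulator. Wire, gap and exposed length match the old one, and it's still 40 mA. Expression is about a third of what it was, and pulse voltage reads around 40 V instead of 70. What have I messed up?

Probably just the timing. Your old needle let you pulse immediately, with the electrodes in fresh, poorly conducting sucrose. While you move the mouse and position the pair, the bolus disperses and tissue ions mix in. Your readings imply that resistance has fallen from about 1,750 to 1,000 ohms, so the same current gives only about 57% of the old field.

Position the mouse and electrodes first, then inject between the tips and pulse within a few seconds. Withdraw the Hamilton needle before firing so that it can't shunt current.

If voltage stays low, check depth, because the visible dye spot may lie above or beside the bolus. Then look for wet skin or damaged insulation letting current bypass it.

To confirm, compare immediate pulsing with your present delay in opposite legs of three or four mice, placing the electrodes first in both. A return toward 70 V with immediate pulsing will tell you that day, before expression comes up. Stay at 40 mA, and if alignment proves fiddly, epoxy the electrodes to a new needle in the old arrangement.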